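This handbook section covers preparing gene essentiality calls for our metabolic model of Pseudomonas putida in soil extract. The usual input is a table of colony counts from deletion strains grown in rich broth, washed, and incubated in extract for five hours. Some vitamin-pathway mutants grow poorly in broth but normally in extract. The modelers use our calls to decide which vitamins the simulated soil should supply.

1. Retest those mutants after vitamin-limited preculture before adding any supply reaction. Retained vitamin can sustain several doublings, which the model would wrongly attribute to soil. Poor broth growth is no safeguard, since demand varies between environments.
2. Establish dependence in defined medium and choose a yield-limiting dose that maintains viability. Complete omission leaves a dependent strain unable to grow.
3. Raise mutant and wild type at limiting and ample doses to isolate depletion from medium effects.
4. Assay each with and without independently titrated vitamin, because rescue ties failure to shortage.
5. Record log2(final count/initial count) across many generations, since plateaus can come late.
6. Mark synthesis as probably required when only depleted mutants fail and vitamin rescues them. Leave unrescued cases open, as injury, delivery or intermediates may be responsible.
7. Mark a step dispensable when depleted mutants keep pace throughout. Verify supply separately, because growth might not need the vitamin.

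Evidence for this masking comes from a single organism and cofactor, so check each pathway individually.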